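What does an unlabelled cell tell you? Consider a fly driver named after the neuropeptide sNPF. You'd expect it to mark neurons containing that peptide, and in some regions it does. But it rarely marks the relevant clock neurons, even with a strong reporter, possibly because it reproduces only some of the gene's controls.

Now consider developing mouse cortex. You trace neurons projecting to lower brain regions and assign everything else to another class. Small injections miss the earliest-born group, so you can get the birth order backwards. In both cases, a gap in the tool's reach passes for biology.

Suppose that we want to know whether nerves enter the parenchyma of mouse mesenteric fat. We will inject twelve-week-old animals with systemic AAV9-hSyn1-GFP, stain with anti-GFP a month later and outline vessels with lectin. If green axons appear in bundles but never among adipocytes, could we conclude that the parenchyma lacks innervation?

Notice that we'd be arguing from absence, using a single label. When coverage differs among subtypes, a whole group can disappear while others look fine. Our bright bundles are like the fly's well-labelled regions, and parenchymal fibres could be our missing early neurons. We might declare a nerve supply absent when it is merely invisible.

So no, we couldn't. In mouse inguinal fat, this vector can miss axons containing tyrosine hydroxylase, or TH, and those containing CGRP, although most nerves there have synapsin. Anti-GFP doesn't bring them back. The cause is unresolved and labs get different results, so for mesenteric fat, treat it as a suspicion.

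Stain for TH and CGRP, and look among the adipocytes. Stained fibres without GFP would settle it. Then pilot AAV9-EF1α at 1e12 vector genomes for four weeks. In inguinal fat it labels both classes with less background than CAG, and your counterstains tell you which is which.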